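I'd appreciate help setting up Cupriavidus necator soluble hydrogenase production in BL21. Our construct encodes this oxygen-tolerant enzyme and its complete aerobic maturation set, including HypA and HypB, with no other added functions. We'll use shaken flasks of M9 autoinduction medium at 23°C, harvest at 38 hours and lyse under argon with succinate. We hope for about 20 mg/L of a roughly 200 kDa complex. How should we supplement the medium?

Most people would worry first about air, but your enzyme and its maturation machinery tolerate it during growth, and you have the lysis covered.

The harder matter is that you must choose an external concentration for something used inside the cell. Calculation gives only a floor, because uptake is incomplete, and another group's optimum may belong only to their system.

Your target yield would contain 20 divided by 200, or 0.1 µM, nickel. BL21 imports it poorly, so you must add some, and it is tempting to add a great deal. Yet for the soluble enzyme in your medium, 1 µM can be enough without a transporter, and 25–100 µM buys nothing or costs activity. A heavy dose could leave you troubleshooting a sound construct. By contrast, the regulatory hydrogenase under IPTG can respond up to 100 µM even with a transporter. The evidence across labs is mixed and unexplained, so test your own strain.

Use 100 µM ferric ammonium citrate and 1 µM riboflavin, and pencil in 1 µM NiCl2. Compare it with 0, 0.3, 5, 25, 100 and 500 µM in triplicate, tracking growth and specific activity, and adopt the lowest dose that reaches the top. About 2–3 U/mg is a good extract. If you need more, add the permease HoxN1 and recheck the dose, since it can give a two- to threefold gain that extra nickel doesn't reproduce.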